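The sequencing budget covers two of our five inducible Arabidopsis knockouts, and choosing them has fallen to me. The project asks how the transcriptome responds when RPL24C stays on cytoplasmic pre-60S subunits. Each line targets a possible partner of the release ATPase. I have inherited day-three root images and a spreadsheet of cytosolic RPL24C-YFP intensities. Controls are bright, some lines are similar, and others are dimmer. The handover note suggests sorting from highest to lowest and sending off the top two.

A quick sort could discard the very lines we want and spend the budget on plants with normal release. It assumes that trapped RPL24C brightens the cytosol, as its equivalents do in yeast and human cells. In Arabidopsis the cytosolic signal starts high and declines during a block. The particle-bound share can expand within a shrinking total of bound plus free protein.

I cannot simply reverse the sort, either. Lower synthesis, degradation or the tag could each cause dimming without retention. I need a different measurement before I choose.

1. I will introduce YFP-NOG1-1 into all five lines. It ordinarily sits in the nucleolus and should be stranded outside the nucleus when RPL24C is not removed. BUD20-YFP is my fallback, since its support is only qualitative.
2. I will look at untreated roots to make sure the cytosol is nearly blank. If it approaches nucleolar brightness, I will switch reporters. Seedlings given 10 µg/mL leptomycin B should keep the fusion nuclear, which is my shuttling check.
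3. Around day three, I will collect induced and uninduced meristem images without altering the settings. Wherever the target has a second fluorescent tag, I will measure cells that have lost it.
4. I will shortlist lines by their increase in mean cytosolic signal after background subtraction. The value (cytosol − background)/(nucleus − background) gets a secondary column, because it also climbs when nuclei fade. There is too little evidence for a standard threshold, so mine will come from the variability of control roots.
5. For shortlisted lines, I will induce callus for six days, collect cytosolic 60S from sucrose gradients, and compare mass spectrometry abundances normalized to total signal. I will require RPL24C, NOG1-1 and BUD20 all to be higher than in controls, since the dependency is inferred from yeast and unrelated maturation faults might shift my reporter.

Only lines that pass both imaging and fractionation will go for sequencing.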